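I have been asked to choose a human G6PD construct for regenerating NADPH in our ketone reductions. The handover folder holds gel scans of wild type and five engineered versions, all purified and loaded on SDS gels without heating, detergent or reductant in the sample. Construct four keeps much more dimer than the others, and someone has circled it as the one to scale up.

I need to know which dimer it keeps. Healthy enzyme ends up around 70% monomer under these conditions, while losing structural NADP+ binding can yield a persistent, slower dimer that barely works. That circle may mark our worst catalyst. I'll box the three dimer bands and monomer individually, subtract background, and express each as a share of their total. If the slowest band gains at the monomer's expense relative to wild type, I'll suspect damage. Reports from other groups are mixed, so I'll test that reading against NADPH production.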